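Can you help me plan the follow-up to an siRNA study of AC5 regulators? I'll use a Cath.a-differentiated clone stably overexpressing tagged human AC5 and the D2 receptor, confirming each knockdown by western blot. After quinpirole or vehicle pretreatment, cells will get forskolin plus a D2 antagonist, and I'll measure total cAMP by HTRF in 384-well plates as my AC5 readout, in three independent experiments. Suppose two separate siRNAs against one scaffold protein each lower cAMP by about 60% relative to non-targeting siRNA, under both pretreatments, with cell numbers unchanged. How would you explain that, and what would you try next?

The equal drop under both pretreatments is your main clue. Multiplying both responses by 0.4 leaves fold sensitization unchanged, and two siRNAs with stable cell numbers make off-target effects or cell loss unlikely.

Forskolin also stimulates native cyclases, whose contribution wouldn't cancel on normalisation. But to explain your result alone, they would have to supply at least 60% of the signal and be almost completely silenced at that share. That is unlikely in an AC5-overexpressing clone, as a parental-cell comparison should confirm.

Equal cell numbers also don't guarantee equal AC5 per cell. Losing roughly half the enzyme, through reduced transgene expression or stability, would look much like losing an activator, and blotting only the scaffold wouldn't distinguish them.

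I'd read this as a scaffold that supports forskolin-stimulated AC5 output, with no evidence of a specific role in sensitization. Next, blot the AC5 tag, check its membrane localisation and rescue with an siRNA-resistant scaffold, keeping cAMP within the HTRF standard curve. If AC5 falls, measure its mRNA and turnover. If its amount and location hold, test association by co-immunoprecipitation and measure membrane cyclase activity with forskolin and activated Gαs.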